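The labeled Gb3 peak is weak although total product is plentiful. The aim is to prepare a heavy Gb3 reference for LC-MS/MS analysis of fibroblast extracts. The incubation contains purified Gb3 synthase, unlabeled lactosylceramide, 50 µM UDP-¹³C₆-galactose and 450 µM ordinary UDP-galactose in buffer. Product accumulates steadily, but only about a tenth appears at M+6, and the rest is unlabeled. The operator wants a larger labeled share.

Treat this as ordinary tracer dilution. Cutting unlabeled sugar can backfire in living fibroblasts, which reportedly incorporate much less ¹³C₆-galactose in low-glucose or glucose-free medium than at 25 mM, probably because glucose sustains synthesis. This incubation uses purified enzyme and an already activated sugar, so there are no cells to starve.

The expected labeled share is labeled donor divided by total donor, or 50/500, which matches the symptom. Replace the ordinary UDP-galactose with labeled donor, keeping the total at 500 µM. Repeat the incubation and confirm that nearly all Gb3 appears at M+6.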